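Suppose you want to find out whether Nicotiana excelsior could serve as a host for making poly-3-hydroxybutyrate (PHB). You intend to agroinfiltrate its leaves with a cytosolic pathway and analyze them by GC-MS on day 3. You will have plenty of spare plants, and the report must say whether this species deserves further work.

Would finding no PHB disqualify this host?

No. In Nicotiana benthamiana, working cytosolic pathways can look blank on days 3–5. The evidence is sparse, but N. excelsior might behave similarly.

Which schedule gives quantifiable polymer in N. benthamiana?

Re-infiltrate the same leaves with an identical mixture on day 5, then harvest on day 13. Either step might be responsible, so use both.

How should you assess the new species?

Sample on day 5, and keep spare leaves until day 13, re-infiltrating some. If the early samples are blank, base your report on the late ones.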